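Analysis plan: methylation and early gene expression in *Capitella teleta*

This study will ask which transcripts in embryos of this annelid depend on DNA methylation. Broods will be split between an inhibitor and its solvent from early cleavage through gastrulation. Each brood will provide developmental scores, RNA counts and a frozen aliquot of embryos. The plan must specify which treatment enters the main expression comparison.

The customary choice is a cytidine analog at a dose that disturbs development, but disturbance does not demonstrate demethylation. Early *Owenia* and *Nematostella* embryos are harmed by these drugs with little methylation loss. Whether related species respond alike is unsettled, so we will test *Capitella* directly.

A pilot will compare several compounds and doses, including zebularine and GSK-3484862, whose success in *Nematostella* may not extend to annelids. Its primary outcome will be global methylation in replicate broods, from shallow enzymatic methyl sequencing with methylated and unmethylated conversion controls. With solvent level C and treated level T, we will report C − T and (C − T)/C. Cleavage, gastrulation, survival and organ formation will measure harm.

The main experiment will repeat these measurements. Attributing a transcript's change to demethylation will require methylation at that locus in controls and independent evidence.

Treatments without loss will be rejected. Those combining loss and defects will require a second method. We will advance a treatment giving loss with normal development, setting brood numbers for that loss even if it is small.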